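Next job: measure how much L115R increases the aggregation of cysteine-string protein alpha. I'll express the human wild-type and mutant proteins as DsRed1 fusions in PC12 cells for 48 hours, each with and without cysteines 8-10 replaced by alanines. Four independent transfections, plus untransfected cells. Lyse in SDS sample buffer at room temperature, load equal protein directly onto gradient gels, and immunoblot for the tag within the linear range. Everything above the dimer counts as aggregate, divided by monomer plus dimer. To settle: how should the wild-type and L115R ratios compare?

L115R should promote SDS-resistant aggregates, while wild-type CSPα should run mostly as monomer with some dimer. That comparison requires the tag to add no oligomers of its own, but DsRed1 is an obligate tetramer and is also prone to aggregation. Its folded tetramer largely survives SDS at room temperature, and these samples are never heated. Much of the wild-type fusion will therefore run above the dimer and be scored as aggregate.

Sharing the tag won't cancel this, because it moves signal from denominator to numerator in both samples, leaving little room for L115R to add more. The alanine variants will have the same background, masking any rescue, and untransfected cells won't reveal its source. Boiling would dissociate DsRed1, but I would need to check that the CSPα aggregates survive it.

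As planned, both ratios will be high, with the difference probably compressed and no reliable measure of the L115R effect. I should reclone with HA or monomeric EGFP, after which wild type should be low and L115R clearly higher.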